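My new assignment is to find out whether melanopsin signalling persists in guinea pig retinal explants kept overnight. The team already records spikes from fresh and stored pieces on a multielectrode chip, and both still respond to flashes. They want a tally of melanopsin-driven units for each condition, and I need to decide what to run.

Two nearly separate groups need catching, so I'll accept a pass on either of two assays. First comes a drug-free comparison of cone-matched, rod-saturating spectra, where stronger melanopsin excitation must raise late firing without similarly raising onset firing. Afterwards come 10 s light steps with synapses blocked. Judging from mice, that assay alone would give me just a third or so of the candidates, probably mostly M1. Reports conflict between labs, and guinea pigs may differ, so I'll first check my fresh-tissue yield against melanopsin labelling.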